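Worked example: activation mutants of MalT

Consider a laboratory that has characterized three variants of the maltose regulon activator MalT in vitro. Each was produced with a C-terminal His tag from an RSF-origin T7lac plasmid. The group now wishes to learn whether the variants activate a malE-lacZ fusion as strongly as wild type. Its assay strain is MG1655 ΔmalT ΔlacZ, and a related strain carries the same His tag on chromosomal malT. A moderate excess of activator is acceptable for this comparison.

The telling detail is that a protein needed only in small amounts is already encoded on a high-copy plasmid with a lac operator. Because MG1655 has no T7 RNA polymerase, many workers would dismiss that plasmid as silent or merely leaky and spend a week replacing it. Yet such a vector can deliver a regulator above its native level, in amounts that IPTG controls. Transcription by the host enzyme is a plausible, unproven cause. The sensible first move is to calibrate the plasmids already in hand.

Transform the four constructs and the empty vector into the assay strain. Its lacZ deletion is essential, as IPTG would otherwise induce β-galactosidase unrelated to MalT. Prepare cultures containing 0, 3, 5, 10 and 15 µM IPTG, where a working dose may well lie, and others containing 100 and 1000 µM to find the ceiling. Harvest all of them at OD600 0.6.

Immunoblot for the tag and divide each signal by the total protein in its lane. The chromosomally tagged strain shows the native level on the same scale. Every variant must be blotted, especially any altered near the start of the gene, because a good yield in a purification host does not ensure expression here.

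Select a protein level that the constructs can all reach, and read off the IPTG concentration that produces it for each. These concentrations may differ widely. Without this adjustment, a poorly expressed variant would be mistaken for a poor activator. Where no common level exists, restrict comparisons to variants of like abundance. Finally, assay the fusion at the selected concentrations, pairing each with an empty-vector culture. Cells without inducer should not be assumed free of MalT.

Experience with this approach is too limited to promise a particular dose, induction range or uniformity among cells. If the blot shows no MalT or no response, subclone under a promoter the host recognizes. If expression must be fully off, or no greater than native, use a tightly regulated low-copy or chromosomal construct.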